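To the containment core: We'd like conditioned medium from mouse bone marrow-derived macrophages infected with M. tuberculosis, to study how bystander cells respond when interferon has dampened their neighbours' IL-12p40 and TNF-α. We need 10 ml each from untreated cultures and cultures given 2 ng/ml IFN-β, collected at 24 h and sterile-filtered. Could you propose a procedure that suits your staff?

Reply: Your request defines the material by what the cells receive, and leaves open when they receive it. A regulator that restrains a response in progress may do something quite different to cells that are still waiting for their stimulus, because they have time to adjust to it.

For us, the easy course would be to add interferon in the clean lab in the evening and infect next morning. That would probably give you medium richer in IL-12p40 and TNF-α than the control, and you would attribute its effects on bystanders to a shortage of both. An IL-10 assay wouldn't expose the mistake, since IL-10 goes up on either schedule.

In these macrophages, IFN-β suppresses your two cytokines when it arrives close to infection, but enhances them when it has an 8–12 h head start, perhaps by priming the cells. We therefore propose to add it inside containment, together with the bacteria, and to record the time. Both sets of cultures will get identical medium changes and be harvested together. Before using each batch, assay an aliquot against its untreated infected partner. IL-12p40 should be down to roughly a third, with TNF-α also lower. Accept the batch only if both have fallen.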